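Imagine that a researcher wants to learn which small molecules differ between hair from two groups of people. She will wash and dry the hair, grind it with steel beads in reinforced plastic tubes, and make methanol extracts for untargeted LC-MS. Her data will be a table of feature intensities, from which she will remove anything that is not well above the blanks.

Question 1: Why shouldn't she simply add methanol to the grinding tube?

Answer: Doing so adds contamination. The blanks rise, and her filter can discard real metabolites that overlap with contaminants.

Question 2: What should she do after grinding?

Answer: She should move the dry powder to a clean, tared tube, without beads, scraping or rinsing. She should weigh it there and only then add methanol.

Question 3: How should she account for powder that stays behind?

Answer: She should divide every intensity by that sample's transferred powder mass and compare the groups on those values.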